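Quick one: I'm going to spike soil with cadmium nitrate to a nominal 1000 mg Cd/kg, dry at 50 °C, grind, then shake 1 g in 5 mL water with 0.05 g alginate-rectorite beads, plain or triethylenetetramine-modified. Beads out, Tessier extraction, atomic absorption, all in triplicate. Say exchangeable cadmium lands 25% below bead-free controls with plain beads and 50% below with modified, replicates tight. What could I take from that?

Each gram of soil nominally holds 1 mg of cadmium. Even if all were exchangeable, the two reductions would require only about 5 and 10 mg per gram of beads, which is plausible for alginate and clay with added amine groups.

Cadmium could be lost or incompletely recovered, but it is not volatile at 50 °C, and preparation losses precede the division into treatments. Extraction losses should also be similar across groups. Producing these gaps would take treatment-specific errors of tens of percent, which is unlikely. Comparison with measured controls therefore holds, although uptake should not be calculated from the nominal spike.

The amines could also raise the pH and shift cadmium into less labile soil fractions. That would change the mechanism while leaving the reduction real, and the other Tessier fractions would show it.

The result would support the conclusion that both beads lower exchangeable cadmium, with the modified beads giving about twice the reduction at this dose in freshly spiked soil slurry. A matching fall in the summed fractions, counting any discarded water, would support removal into the beads. It would not establish doubled sorption capacity or equal performance in aged field soil.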